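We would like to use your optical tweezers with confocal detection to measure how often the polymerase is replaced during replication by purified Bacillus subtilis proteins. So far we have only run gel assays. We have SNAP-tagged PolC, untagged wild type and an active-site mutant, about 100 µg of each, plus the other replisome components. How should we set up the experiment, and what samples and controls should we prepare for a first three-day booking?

The most direct design is to mix two colours of SNAP-PolC and count colour changes at a moving fork. For a first booking, aim for reliable replication and a few exchange traces.

1. Label about 30 µg of PolC per colour with twofold excess dye, matched to our lasers. Remove free dye, measure labelling efficiency and freeze single-use aliquots.
2. Prepare a few micrograms of 10 to 20 kb forked DNA, biotinylated so that the tether survives replication. Confirm by gel that labelled PolC matches wild type on it in imaging buffer, including oxygen scavenger and Trolox.
3. On day one, establish replication with wild type. Load the helicase in one channel, then move into the complete reaction, starting at 2 to 5 pN.
4. On day two, image an equal mix of colours at 2 to 5 nM total, scanning about once a second. Include single-colour and no-dNTP controls, and use two laser powers to separate bleaching from departure.
5. On day three, move labelled forks into buffer lacking PolC, or containing 5 or 50 nM wild type, to test whether competitor speeds departure. Keep the other components present.

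Save the mutant for a stalling chase if fluorescence proves difficult. Compare it with matched wild type and no free PolC, since it might only replace enzyme that has already left, or even stabilise the fork. Runs shorter than in both controls would suggest displacement. Keep DnaE constant, since it could sustain synthesis during dark intervals. If few forks start, preassemble them in a tube. Bring enough for roughly 0.5 mL per channel per condition.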